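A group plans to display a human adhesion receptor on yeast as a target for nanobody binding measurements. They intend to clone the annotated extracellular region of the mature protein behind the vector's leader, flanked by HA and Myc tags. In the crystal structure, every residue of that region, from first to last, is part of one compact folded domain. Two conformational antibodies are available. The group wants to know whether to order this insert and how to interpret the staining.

Begin with how the signals arise. A fusion must pass through the secretory pathway before any stain can reach it. If N molecules arrive at the surface, the N-terminal tag signal is proportional to N. If a fraction c is full length, the C-terminal signal is proportional to N × c. If a fraction f is folded, conformational antibody binding is proportional to N × f.

An annotation can cause trouble when it includes a hydrophobic membrane-proximal stretch outside the fold. That stretch, like a retained native signal peptide, can lower N and apparently f as well, leaving both tags dim and antibody binding nearly absent. The evidence comes from one protein, but it justifies comparing trimmed versions whenever such a segment is present.

Here, the structure places every residue of the mature extracellular region within the fold. There is no surplus segment, and cutting would remove part of the domain. The group should order the insert as planned and proceed as usual.

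1. Clone it behind the vector's leader and verify the sequence.
2. Perform three independent inductions, setting voltages with a separate, well-displayed control.
3. Record geometric mean fluorescence for both tags and both antibodies. HA follows N, Myc relative to HA follows c, and antibody relative to HA follows f. Bright HA with little Myc therefore suggests truncation, while bright tags with little antibody binding suggest poor folding.
4. Heat aliquots for ten minutes across roughly 45 to 75 °C, cool them and stain. Heating lowers f, so a true folding reporter should lose signal.
5. If display and binding are good, begin the nanobody measurements.

If binding is poor despite good display, instability of the fold is a reasonable reading. The group can then introduce about three nucleotide changes per gene and sort for binding relative to display. They should check hits using an antibody not used for sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.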